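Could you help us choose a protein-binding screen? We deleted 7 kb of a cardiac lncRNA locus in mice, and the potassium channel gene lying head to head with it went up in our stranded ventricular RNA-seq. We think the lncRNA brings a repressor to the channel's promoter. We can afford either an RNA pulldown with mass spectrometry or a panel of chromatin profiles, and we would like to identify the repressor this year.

RNA-seq reads over a gene need not come from that gene's promoter. A deletion can spare an unannotated antisense promoter while removing its terminator, sending RNA into even a head-to-head neighbor. There might then be no repressor to find, so check your existing data before buying either screen.

First, view uniquely mapped ventricular coverage on separate strands through both flanking genes, magnifying low signal in both genotypes. Find wild-type RNAs that begin in retained DNA and finish within the 7 kb. See whether they now reach the channel.

Second, test stranded counts between genotypes from the surviving promoter to the first breakpoint and from the second breakpoint to the channel. Compare the extension with the channel's gain in reads per kilobase per million mapped reads.

Third, seek a joined transcript by de novo assembly, verify it by strand-specific RT-PCR, and check that the gain vanishes in tissues where that promoter is inactive.

Nobody can yet give you reliable odds of finding this. If it is there, spend the money on restoring a terminator to test causation. If good coverage excludes it, separate the RNA's role from those of its transcription and DNA before screening for partners.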